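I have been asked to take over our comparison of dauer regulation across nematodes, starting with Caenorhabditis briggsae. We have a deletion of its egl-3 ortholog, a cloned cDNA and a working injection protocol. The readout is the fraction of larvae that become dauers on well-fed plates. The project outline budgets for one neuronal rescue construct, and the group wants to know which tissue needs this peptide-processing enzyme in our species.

One construct cannot settle that. In C. elegans, a convertase supplied by the gut can sometimes correct dauer formation even though its key substrates appear to be neuronal, possibly because the enzyme is released. This rests on little evidence, and labs studying other traits see tightly restricted rescue. I will have to establish how C. briggsae behaves.

1. I need a visible phenotype. The single mutant may look normal through losing both agonists and antagonists, so I will remove a redundant insulin to sensitize it.

2. I will map enzyme and candidate substrates with separate reporters that preserve genomic context.

3. I will express the cDNA where the substrates are made, in the enzyme's other native tissues, and somewhere it is normally absent. That last line tests distant action. My negative controls will be siblings without the transgene.

4. For each line I will compute (M − T)/(M − B). M is the dauer frequency of the double mutant, T that of the transgenics, and B that of the insulin mutant alone. Any ranking must wait until I have compared expression levels.

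5. A leaky promoter could mimic distant action, so I will use the same promoters to rescue a mutant in something cell-bound, such as the insulin receptor, and check that they distinguish tissues.

6. If a remote tissue works, I will delete the proposed substrates and see whether rescue disappears. I will also blot tagged substrate from rescued worms beside enzyme-null and uncleavable controls. Disulfide-linked peptides need reducing and non-reducing gels, because a terminal tag on a reducing gel can hide a failed distal cut.

7. I will excise the endogenous gene from each native tissue in the sensitized strain, then confirm with single-copy rescue.

The last step answers the group's actual question, so I will start building the conditional allele now.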